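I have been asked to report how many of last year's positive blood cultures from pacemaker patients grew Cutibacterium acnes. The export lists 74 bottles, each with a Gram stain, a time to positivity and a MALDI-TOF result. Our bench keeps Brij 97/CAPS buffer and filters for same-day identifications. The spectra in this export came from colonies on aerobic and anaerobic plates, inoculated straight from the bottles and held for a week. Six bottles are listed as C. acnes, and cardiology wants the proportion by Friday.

The usual approach is to count the instrument's identifications, and its flaw is that a species lost during preparation never enters the count. That can happen when broth spends two minutes in Brij 97/CAPS at pH 11.7 and is then filtered. C. acnes reportedly lyses despite its thick wall and is lost at the filter. The evidence is thin and laboratories differ, so anyone counting from that preparation should first compare buffer-treated and saline-treated cells of each target species.

These spectra, however, came from colonies, and the plates were inoculated straight from the bottles. The organisms never met the buffer, so it cannot have removed any from my count. A tolerance experiment would tell me nothing about this export.

I will count as usual. After checking for duplicate records, I will report six of 74 positive bottles, or about 8%, with a binomial confidence interval if each bottle represents a different patient. I will state that identification was from colonies and leave the clinicians to judge infection against skin contamination.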